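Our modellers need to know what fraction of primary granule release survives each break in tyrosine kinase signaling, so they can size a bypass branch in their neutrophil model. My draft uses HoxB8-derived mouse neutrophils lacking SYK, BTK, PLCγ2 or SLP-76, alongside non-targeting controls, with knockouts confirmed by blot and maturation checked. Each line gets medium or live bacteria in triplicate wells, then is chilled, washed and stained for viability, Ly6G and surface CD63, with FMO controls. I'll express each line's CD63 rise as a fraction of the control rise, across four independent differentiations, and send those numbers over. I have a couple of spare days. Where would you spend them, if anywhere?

The modellers will treat your fractions as amounts of granule release, so a line retaining 40% of the CD63 rise needs to be releasing about 40% as much. Blots and maturation checks address failed knockouts and stalled differentiation, the viability stain excludes leaky cells, and four differentiations capture culture variation. More replicates would add little. What none of those establishes is that surface CD63 scales with release in the same way in every line.

CD63 reports granule membrane present at the surface when you stain. With live bacteria, primary granules also fuse with phagosomes, where CD63 is hidden from your antibody, and contents can escape from phagosomes that haven't yet sealed. Surface CD63 can be internalized as well. Your knockouts, especially SYK, may alter uptake and membrane traffic, so a cell that engulfs less could retain more CD63 at its surface without secreting correspondingly more. The risk is that this becomes a bypass branch in the model. Dividing by the control rise can't cancel a distortion that differs by genotype, and FMOs only help place the gates.

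The material that would settle this is the supernatant you currently wash away. I would use the two days to run all five lines with the same stimulation, measuring myeloperoxidase in cleared supernatants alongside CD63 on the cells from those wells. An ELISA avoids bacterial interference with enzyme activity. Express the stimulated increase as a share of each line's total content, measured in lysed parallel wells, so that smaller granule stores don't look like defective secretion. Read LDH in the same supernatants too, since ruptured cells spill myeloperoxidase and vanish from your flow gate. If lysis could explain much of the signal, shorten the incubation and repeat.

If the fractions from the two readouts agree within their scatter, send the CD63 numbers with their uncertainty. If they diverge, make myeloperoxidase release the readout across your four differentiations, and have the modellers size the branch from that.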